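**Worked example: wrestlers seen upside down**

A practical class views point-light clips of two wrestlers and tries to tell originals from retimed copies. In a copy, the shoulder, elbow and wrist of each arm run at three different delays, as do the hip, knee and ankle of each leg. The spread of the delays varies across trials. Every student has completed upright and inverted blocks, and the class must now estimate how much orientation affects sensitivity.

Begin by checking what the retiming preserves. When limbs are delayed as units, the copy probably still looks human, and the inversion cost can vanish although biological motion is perceived. These copies already have different delays inside each limb, so the standard comparison is appropriate.

Fit each student's accuracy against delay spread, separately by orientation, and find the spreads giving 75 percent correct. Divide the inverted value by the upright value, then summarize the ratios with a confidence interval. A ratio reliably above one is an inversion cost and can be read in the usual way.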